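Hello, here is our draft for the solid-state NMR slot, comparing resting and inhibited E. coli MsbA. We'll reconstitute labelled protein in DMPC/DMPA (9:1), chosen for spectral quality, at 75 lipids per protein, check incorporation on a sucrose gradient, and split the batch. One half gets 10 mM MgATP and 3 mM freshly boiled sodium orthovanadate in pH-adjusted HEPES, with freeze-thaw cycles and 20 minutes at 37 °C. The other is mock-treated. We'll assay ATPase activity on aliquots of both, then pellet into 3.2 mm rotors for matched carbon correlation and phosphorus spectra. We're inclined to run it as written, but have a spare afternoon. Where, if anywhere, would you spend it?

The comparison depends on the treated half becoming mostly trapped, and vanadate trapping requires MsbA to hydrolyse ATP first. Would lipids chosen for their spectra permit that? DMPC melts near 24 °C, and a tenth of DMPA raises the transition only modestly, so the bilayer should be fluid at 37 °C. It is thinner than the native membrane, but the ATPase assay on the mock-treated half will already reveal whether the protein turns over in it.

Can the reagents reach every transporter? Some nucleotide-binding domains will probably face the vesicle interior, which could leave a resting population in the inhibited sample. The freeze-thaw cycles address this by opening the vesicles to the solution. With 10 mM MgATP and 3 mM vanadate, twenty minutes should allow ample turnovers for capture.

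The inhibitor itself could be in the wrong form, since vanadate oligomerizes. Fresh boiling and controlled pH deal with decavanadate, however, and HEPES has little tendency to complex vanadate. A failed stock would also appear as weak inhibition before any rotor was packed.

Would anyone know if the trapped state were lost afterwards? The phosphorus spectra give a view of bound nucleotide in the actual rotor. Lipid phosphorus will be strong, but the ADP resonances lie upfield of the main headgroup signals under magic-angle spinning, and cross-polarization favours immobilized nucleotide over free. An afternoon of bench stability testing would say less about a long acquisition than those spectra will.

Could the carbon spectra differ for an irrelevant reason? Splitting one gradient-checked reconstitution gives both halves the same labelling, lipid content and incorporation, while mock treatment matches their handling. At 75 lipids per protein the membranes are crowded, but equally so, and that density buys needed signal.

Each extra test I might put into the afternoon would largely repeat information the draft already collects. Keep the time free and run it as written.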